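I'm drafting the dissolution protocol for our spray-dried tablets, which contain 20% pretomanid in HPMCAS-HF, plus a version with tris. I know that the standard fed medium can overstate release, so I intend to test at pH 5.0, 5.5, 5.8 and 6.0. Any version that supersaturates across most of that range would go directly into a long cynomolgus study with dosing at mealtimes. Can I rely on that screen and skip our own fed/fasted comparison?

No. The wider range reveals release failures that pH 5.8 misses, but it has not been established as a predictor of fed exposure. Food delays the plain dispersion's peak by many hours and tends to reduce exposure by roughly 30%. Intestinal acidity might explain that, but so might gelling or crystallization during a long stay in the stomach, which your screen would never see.

Keep the screen, since it covers the pH 5–6 reported for fed cynomolgus intestine, and write the protocol as follows.

1. Determine Cs in FeSSIF V2 at each pH by stirring excess crystalline pretomanid for 48 hours at 37 °C, then ultracentrifuging and assaying the supernatant.
2. Specify 30 mg of drug in 150 mL, roughly twice Cs, with paddles at 37 °C and 75 rpm. Do not raise the speed to 150 rpm, which can make gelling tablets appear to release well.
3. Include crystalline tablets, and begin at pH 5.0 and 5.8. Report dissolved concentration as S = C/Cs, and judge speed as well as plateau.
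4. Where only a dispersion falls off, complete pH 5.5 and 6.0 and check the undissolved solids by diffraction or microscopy. Expect the plain version to supersaturate at 5.8 but level off near S = 1 at 5.0–5.5, while crystalline release stays unchanged. Tris extends enhanced release down to 5.5, at the cost of gelling and slow release.
5. For any version that does not fall off, add prolonged exposure to gently stirred gastric medium.
6. Dose the preferred version and a matched crystalline tablet to fed and fasted monkeys. Collect blood between 8 and 24 hours as well as earlier, and examine individual profiles, since animals vary widely.

Make step 6 the condition for mealtime dosing. If you cannot fit it in, run the long study with the plain dispersion in fasted animals.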